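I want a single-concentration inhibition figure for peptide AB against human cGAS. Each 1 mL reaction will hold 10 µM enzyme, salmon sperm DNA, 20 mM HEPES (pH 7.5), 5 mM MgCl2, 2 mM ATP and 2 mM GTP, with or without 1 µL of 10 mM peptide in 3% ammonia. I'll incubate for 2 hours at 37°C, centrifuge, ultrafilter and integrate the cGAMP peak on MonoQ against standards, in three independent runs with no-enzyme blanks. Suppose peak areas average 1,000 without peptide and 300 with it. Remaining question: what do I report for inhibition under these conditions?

The ammonia deserves a quick calculation, since only the peptide tubes receive it. A 3% solution is roughly 1.7 M, giving about 1.7 mM after dilution. Against 20 mM HEPES near its pKa, that raises the pH by roughly 0.15 to 0.2 units. This stays within the normal working range of cGAS and is very unlikely to remove 70% of the product. The resulting ammonium adds little ionic strength and should not disturb DNA binding, magnesium availability or MonoQ separation. Adding 1 µL of 3% ammonia to the controls would match the vehicle neatly, but I would not expect it to change the answer materially.

The other consideration is that 10 µM enzyme needs only 200 turnovers to exhaust the nucleotides, so the control could be slowing by two hours. Your standards will show how far conversion went. Any plateau would tend to understate inhibition of the initial rate, but the endpoint comparison you want remains valid.

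With blank-corrected areas in the linear range, inhibition is 100 × (1 − 300/1,000). Report 70% inhibition of cGAMP formation at 10 µM peptide AB, with 10 µM human cGAS after 2 hours at 37°C, giving the spread across runs and noting the 0.003% ammonia carried in with the peptide.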